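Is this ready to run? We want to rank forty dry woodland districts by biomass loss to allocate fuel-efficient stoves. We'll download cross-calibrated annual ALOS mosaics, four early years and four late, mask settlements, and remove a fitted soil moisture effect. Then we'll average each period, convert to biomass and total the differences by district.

Best answer: Not yet. You are ranking places that were observed on different days, using values already processed by a supplier. Day-to-day offsets can then decide the order, and may no longer match the conditions you would use to correct them.

A district under an unusually wet early satellite path will appear to lose wood, and could get stoves needed elsewhere. Averaging merely dilutes that path.

ALOS mosaic stripes can have little relation to soil moisture, probably partly because the provider has adjusted them, so your fit may leave them standing. Calculate change for all 16 early–late pairs instead. Split each map into path combinations by days between acquisitions, and flag local outliers in overlapping windows spanning at least three or four paths. Drop a pair wherever most windows flag it, and weight each year by its surviving pairs. Check that path edges have faded before ranking.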